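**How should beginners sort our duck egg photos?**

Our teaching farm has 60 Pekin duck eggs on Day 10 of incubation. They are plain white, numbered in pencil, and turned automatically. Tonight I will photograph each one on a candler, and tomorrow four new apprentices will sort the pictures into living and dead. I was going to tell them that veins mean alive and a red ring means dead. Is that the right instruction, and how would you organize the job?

**Best answer**

Yes, use that instruction. It runs into trouble when pigment or spotting hides fine detail, because beginners then mistake invisible veins for a dead embryo. With such shells, the sharpness of the air-cell border is a better guide. Yours are plain white, and a living duck embryo at Day 10 has a broad network of vessels that shows well through them.

1. Darken the room and seat the blunt end of each egg against the lamp so that little light leaks around it. Take a focused picture, rotate the egg half a turn, and take another, since the embryo may lie on the far side. Return the egg to the incubator promptly.

2. Give the apprentices labeled examples of white duck eggs at the same age, including living, dead and clear ones.

3. Have them mark ALIVE for distinct red vessels branching from a dark embryo, and DEAD for a blood ring or a dark mass whose vessels have broken down. They should mark CLEAR when there is only a faint yolk shadow. A clear egg is either infertile or died too early for candling to tell.

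4. Allow an UNREADABLE mark for blur or glare, and retake those pictures so that nobody has to guess.

5. Have everyone score independently, then compare sheets. Ask an experienced person to candle any egg they disagree on, along with a few they all called alive as a spot check.

6. Have that person confirm every dead or clear egg before removal. If doubt remains, leave the egg for two or three days and look again for growth or movement. Remove any that smell or ooze straight away.

Keep the sheets and compare them with your next candling, remembering that an embryo correctly called alive tonight can still die later.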